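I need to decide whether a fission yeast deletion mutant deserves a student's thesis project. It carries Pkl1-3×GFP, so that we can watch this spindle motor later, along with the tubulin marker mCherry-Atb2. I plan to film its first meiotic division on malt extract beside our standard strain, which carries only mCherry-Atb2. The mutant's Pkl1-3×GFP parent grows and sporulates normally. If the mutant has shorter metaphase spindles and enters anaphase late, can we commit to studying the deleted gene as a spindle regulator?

No, because you could get that result from a gene that does nothing to the spindle. In fission yeast meiosis I, Pkl1-3×GFP itself shortens the metaphase spindle and extends metaphase. Growth, sporulation and mitotic spindle dynamics give no warning.

Cross the tag out of the mutant, so that you have the deletion and the intact gene, each with and without tagged Pkl1. Keep mCherry-Atb2 in all four. Record roughly 20 zygotes of each on malt extract at 25°C, with one stack a minute for three to four hours. Measure spindle length and time spent in assembly, the metaphase plateau and anaphase elongation separately.

First compare the tagged parent with your standard strain. This shows which phases the tag disturbs in your hands. Confine later motor imaging to the phases that match, or try a different tag and put it through the same comparison.

Then compare the untagged deletion with your standard strain, which tests the gene itself. Offer the thesis project if the short spindles or the delay persist in that pair.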